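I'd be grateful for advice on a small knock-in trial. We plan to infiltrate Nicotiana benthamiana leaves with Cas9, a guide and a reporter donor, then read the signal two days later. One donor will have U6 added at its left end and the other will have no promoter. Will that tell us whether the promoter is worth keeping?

Add a third donor with U6 at the right end. In these leaves at NbPGK, that placement raises knock-in signal about fourfold, whereas the left gives no detectable gain, so your pair could wrongly rule U6 out. Elsewhere, treat the right end as the favorite.

Face left U6 forward and right U6 in reverse, use the same Cas9 and guide vector, and normalize to the promoterless donor over three independent experiments. At a new locus, include each donor without nuclease. Advance the placement with the larger nuclease-dependent gain, expecting the right.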